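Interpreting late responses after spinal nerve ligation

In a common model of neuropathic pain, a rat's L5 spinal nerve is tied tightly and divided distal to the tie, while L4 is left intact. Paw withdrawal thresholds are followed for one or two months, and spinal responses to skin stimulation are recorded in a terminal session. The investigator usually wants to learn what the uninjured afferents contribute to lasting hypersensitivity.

These responses arise from whichever axons connect skin to cord on the day of testing. Initially only spared axons do. However, L5 can grow around an intact ligature, conduct from the sciatic nerve by two weeks and reach the paw by three to four.

Estimate the earliest arrival as distance divided by 4 mm/day. For 100 mm this gives 25 days, but allow for connection from three weeks. Beyond that point, withdrawal thresholds cannot identify the afferents responsible, and whether regenerated fibers drive withdrawal is unsettled.

The decisive step is to interrupt the route. Under a dissecting microscope, search ventral to the knot for new nerve, which is translucent before it whitens. Record baseline responses, free the stump, cut it and all regrowth at the original lesion, and record again. Compare cautiously, because losing spontaneous L5 activity may change spinal excitability.

Finish by verifying that sciatic stimulation fails to activate centrally cut L5 dorsal root filaments, 30–50 µm thick, across most of the root. Without such checks, report both populations as possible sources.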